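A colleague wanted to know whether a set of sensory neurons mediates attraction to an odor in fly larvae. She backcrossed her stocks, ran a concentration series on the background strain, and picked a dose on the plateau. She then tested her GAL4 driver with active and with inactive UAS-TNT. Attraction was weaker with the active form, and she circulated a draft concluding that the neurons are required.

The draft supports a difference between two genotypes, and for now it should say only that. It lacks larvae carrying active TNT without a driver, which can show weak attraction in their own right. Leaky expression and insertion effects are possible, unproven explanations. Her inactive line cannot reproduce the first, and backcrossing does not remove the second.

The most useful change is to choose the dose using the control genotypes. A plateau in the background strain does not show that the active stock responds fully there. She should cross each TNT line to the background and repeat the concentration series with those offspring and her inactive driver cross. She should commit to the lowest dose at which all three are strongly and comparably attracted. It may be her present dose, since the artifact is documented for only one odorant and assay.

She can then run all four genotypes together, fit a driver-by-TNT-form ANOVA, and make post-hoc comparisons. Her conclusion stands, for that concentration, if silenced larvae are less attracted than both the inactive driver cross and active TNT alone.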